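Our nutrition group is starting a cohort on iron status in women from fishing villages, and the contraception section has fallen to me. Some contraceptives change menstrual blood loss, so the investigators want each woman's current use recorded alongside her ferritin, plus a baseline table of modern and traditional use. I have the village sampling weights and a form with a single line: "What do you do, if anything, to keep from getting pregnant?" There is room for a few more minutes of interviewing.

Most people would keep that line and add a reminder about withdrawal and periodic abstinence, trusting women to mention anything they got from a clinic. That could leave my most important exposures misclassified. Plenty of modern use goes unmentioned until the method is named, and in some communities reports of implants and injectables roughly double. Those women would otherwise sit in our unexposed group.

The extra minutes should therefore go to the whole list. After the opening line, the interviewer will describe each method the woman has not mentioned and ask whether she uses it. Neither "nothing" nor a first named method will end the section. All questions will cover the past month, with one column for volunteered answers and another for prompted ones.

For the baseline table, I am settling now that only withdrawal and periodic abstinence are traditional. I need four weighted shares at each stage: modern alone (M), traditional alone (T), both (C) and neither. Prompting adds ΔM + ΔC to modern use. It adds ΔT to traditional use if the most effective method takes precedence, or ΔT + ΔC if all methods count.

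My prediction uses the first rule and percentage points, and it is that modern use will gain more. Under the second rule the two could be close, or either could lead. I will print both.

Then I will confirm that nonuse dropped by ΔM + ΔC + ΔT and cross-tabulate the stages, to see who left nonuse and who merely added a method.

I cannot assume this pattern here, because other researchers have had mixed results. A pilot, broken down by method and village, will tell me. A prompted yes can also be wrong, so large implant or injectable increases call for insertion or injection dates and a comparison of interviewers before we link anything to ferritin.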